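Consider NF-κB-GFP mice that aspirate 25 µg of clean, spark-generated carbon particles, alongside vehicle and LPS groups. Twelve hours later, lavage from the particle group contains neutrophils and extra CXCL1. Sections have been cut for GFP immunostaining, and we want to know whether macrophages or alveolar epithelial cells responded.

Suppose activation A produces staining kA, visible only above a threshold T. Bright LPS slides establish that strong activation exceeds T/k. Blank slides establish only A < T/k, which permits a real response in any cell type. This is the likely, though unproven, reason mildly inflamed lungs can stay unstained.

We therefore measure target transcripts directly, by qPCR in each purified population. Each cycle doubles the product, so reference-normalised abundance is 2^(−ΔCt), and induction over vehicle is 2^(−ΔΔCt). Reproducible rises in several targets, such as Cxcl1, Cxcl5 and Nfkbia, identify responders regardless of GFP.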